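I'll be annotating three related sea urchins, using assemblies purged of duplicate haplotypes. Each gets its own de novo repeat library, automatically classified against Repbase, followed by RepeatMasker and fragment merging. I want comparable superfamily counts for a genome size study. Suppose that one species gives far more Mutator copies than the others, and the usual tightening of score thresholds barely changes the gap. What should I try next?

Best answer: Retained haplotypes are the obvious suspect in such heterozygous animals, but yours will have been purged. I would turn to the automatic classification, where one decision is made for a representative and then applied to all its relatives. If that decision is wrong, the error is as large as the family. Stricter matching won't remove it, because the copies can be excellent matches to a misnamed sequence.

Each of your libraries takes its names from the same database. One abundant urchin family resembling a wrongly labelled entry could create the whole excess, and you would attribute genome growth to the wrong superfamily. Unsupported Mutator labels are known in zebrafish. In urchins this is only a suspicion, and a real expansion could survive your thresholds too.

To separate the two, split the Mutator totals by family and check each consensus against the transposase catalytic domain, in all three species. Translate six frames and compare with trusted Mutator, hAT and P proteins, omitting the database entries whose labels are in question. Add candidates to a curated DDE alignment and examine the three catalytic positions and nearby conserved blocks. Use a maximum-likelihood tree for borderline sequences, leaving out any that won't align. Include some divergent, known Mutator elements withheld from your references, which ought to pass.

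Then recount from validated families, including those linked to them by shared termini and target site duplications. List the remainder as unconfirmed, since old elements may have lost the domain, and record "none confirmed" for any species with no passing family.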